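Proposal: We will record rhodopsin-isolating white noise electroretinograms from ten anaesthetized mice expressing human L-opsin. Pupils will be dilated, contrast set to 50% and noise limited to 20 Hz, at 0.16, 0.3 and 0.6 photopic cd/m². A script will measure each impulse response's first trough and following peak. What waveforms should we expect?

Review: One scoring rule will serve several conditions. Such rules mislead when the signal changes shape, because they attach old labels to new features. In these mice, the response can become an inverted, nearly full-sized cone waveform at about 2.5 to 10 cd/m². Laboratories differ on this, so anyone working there should check polarity first and report inverted levels separately.

Your series, however, stops at 0.6 cd/m², within the range of the normal rod shape. Expect a trough near 32 ms, a peak near 60 ms and a late trough at 105 to 140 ms that shrinks markedly with brightening. Run the script as proposed, and put all three levels on the rod curves.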